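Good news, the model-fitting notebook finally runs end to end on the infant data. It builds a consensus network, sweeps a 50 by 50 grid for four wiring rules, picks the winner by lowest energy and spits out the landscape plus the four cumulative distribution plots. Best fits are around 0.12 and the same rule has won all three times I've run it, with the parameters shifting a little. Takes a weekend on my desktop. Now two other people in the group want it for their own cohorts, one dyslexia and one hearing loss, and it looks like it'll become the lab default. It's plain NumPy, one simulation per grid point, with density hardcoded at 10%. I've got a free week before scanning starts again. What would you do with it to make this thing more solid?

I'd spend the week finding out how much of the result is simulation noise and what the energy misses, then build both into the output. Three wins are encouraging for the rule, but the lowest of 2,500 single simulations is partly a lucky draw, so 0.12 is optimistic and some parameter drift is expected.

Save a run with a fixed seed as a reference, then give the first two days to speed. Profile it, update only the affected rows and columns after each added edge, compile the inner loop with Numba and spread grid points across cores with joblib. Give each job its own recorded seed and save results as they finish. If it's still slow, use a 20 by 20 grid and refine around the valley.

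On day three, add a second stage that reruns each rule's best 25 points with 30 to 50 fresh seeds and selects on mean energy. Score the winners on another fresh batch and report the spread. Add a distance-only baseline if you lack one, plus the correlation between observed and simulated regional degree and the fraction of real short, medium and long edges recovered. Energy responds mainly to short edges, through clustering, while hub location depends more on longer ones, so all four plots can look good with the long edges and hubs misplaced. Cutoffs of roughly 30 and 90 mm suit adults. Scale them to brain size for infants, where the imbalance may differ.

Use day four for recovery. Generate about 20 networks per rule at known parameters and see how often you get the rule and values back. This is cheap if you cache the sweep's network statistics, which are reusable whenever coordinates, starting network and edge count match.

On the last day, move the functions into a versioned module with a pinned environment, a small example and a config file for density, length cutoffs and grid limits. Have it warn when the optimum hits a boundary, since infant ranges may not transfer. Get one colleague to run it unaided, and leave 5% and 15% density running over the weekend.

If they plan to compare groups, they'll want individual fits at matched density, because one consensus per group gives no estimate of variation between people.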